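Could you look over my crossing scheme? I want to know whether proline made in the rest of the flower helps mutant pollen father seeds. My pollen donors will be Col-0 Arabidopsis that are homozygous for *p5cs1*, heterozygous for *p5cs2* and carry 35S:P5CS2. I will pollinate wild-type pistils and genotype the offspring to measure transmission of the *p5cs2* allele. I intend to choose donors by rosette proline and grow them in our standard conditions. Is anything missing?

Your donors need mild salt while they flower. In this genotype, proline can be high before flowering, yet it is low in normally watered inflorescences, probably because the transgene becomes silenced. Choosing by rosettes would leave you testing a supply that the flowers lack.

1. Keep your lines, including those with low floral readings.
2. Once flowering starts, water the donors with 100 mM NaCl twice weekly, and continue to the end of the experiment.
3. Give wild-type and untransformed mutant donors the same treatment and cross them in parallel. This separates the effects of salt from those of the construct.
4. Measure proline in the inflorescences when you make the crosses.

Expect floral proline to return to roughly that of an unstressed wild type. About half the pollen will remain defective, with no evident worsening from the salt. The 35S promoter is essentially inactive in maturing pollen, so a restored inflorescence reading does not show that the grains have proline. It does let you exclude an overall floral shortage as the reason for poor transmission. Take the pollen for your crosses from the treated donors.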